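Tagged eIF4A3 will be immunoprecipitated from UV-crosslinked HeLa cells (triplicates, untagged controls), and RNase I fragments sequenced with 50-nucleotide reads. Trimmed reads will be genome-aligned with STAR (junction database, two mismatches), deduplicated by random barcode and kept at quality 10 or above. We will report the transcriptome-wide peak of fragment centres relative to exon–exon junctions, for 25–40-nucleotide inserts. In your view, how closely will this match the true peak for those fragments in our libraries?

I'll start with where these fragments should lie. eIF4A3 grips RNA roughly 24 nucleotides upstream of an exon–exon junction. A 25-nucleotide fragment centred there runs from about −36 to −12, and a 40-nucleotide one from about −44 to −4. Most fragments forming the peak therefore sit entirely within one exon.

That matters for my first worry, that STAR might clip or discard reads crossing junctions. The junction database handles most such reads, and clipping an overhang of one or two bases moves a centre by at most one nucleotide, mainly in the downstream shoulder. Two mismatches in 25–40 bases accommodate most sequencing errors and crosslink substitutions. The quality filter removes multimappers, including some from genes with pseudogenes, but to move the peak it would have to remove one side preferentially across thousands of junctions. I expect mostly a loss of depth.

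What else do the bench steps do? UV favours uridines, the tag and washes may favour certain complexes, RNase I sets boundaries according to protein protection, and ligases have end preferences. Residual crosslinked peptide can also stop reverse transcriptase, shortening inserts in a truncation-based protocol. These could separate fragment centres from the actual contact site, but they determine what enters the libraries, and the question concerns fragments already there.

Finally, I wonder about the barcode, which uses up read length as well as marking duplicates. If it takes roughly ten bases, the longest inserts leave too little adapter to recognise confidently. That could misclassify some inserts near the upper limit, but most of the window is read end to end, so the pooled peak should barely move.

I expect the reported peak to match the true peak for those library fragments within roughly one or two nucleotides, probably in the region of 24 nucleotides upstream of the junction. I would run the analysis as planned.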